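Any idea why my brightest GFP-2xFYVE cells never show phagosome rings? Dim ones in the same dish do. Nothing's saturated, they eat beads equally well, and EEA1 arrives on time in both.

Most likely the rings are there but hidden by excess unbound probe. PI3P sites are limited, so extra GFP-2xFYVE just brightens the cytosol until the contrast disappears. High expression can also sequester PI3P, but normal EEA1 arrival argues against that here.

- To check, take a thin confocal section and draw a line profile across a bead. A small peak on a high background supports masking.
- For experiments, use dim cells within a fixed cytosolic intensity range, applied equally to all conditions.
- To get more of them, use two to four times less plasmid, image earlier after transfection, or sort a low-expressing stable line.

If you need the bright cells, coexpress cytosolic mCherry and take a ratio image. Genuine rings should be absent after 100 nM wortmannin, added just after uptake.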